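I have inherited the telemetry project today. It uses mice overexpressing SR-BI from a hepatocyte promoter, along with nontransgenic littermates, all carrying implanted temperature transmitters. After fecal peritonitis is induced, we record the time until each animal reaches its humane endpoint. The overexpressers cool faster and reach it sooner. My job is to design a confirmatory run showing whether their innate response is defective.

A transmitter cannot distinguish immune failure from steroid shortage. These livers may divert the HDL cholesterol that adrenals need, leaving little reserve even if the glands barely express the transgene. That is unconfirmed here, so I will measure resting adrenal lipid and compare septic corticosterone across genotypes.

Both genotypes also need a steroid replacement group and a vehicle group. I will compare time to endpoint within each genotype, since steroids could align the curves just by making littermates sicker. Longer survival in treated overexpressers, backed by deficient lipid and hormone levels, would implicate the adrenals.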